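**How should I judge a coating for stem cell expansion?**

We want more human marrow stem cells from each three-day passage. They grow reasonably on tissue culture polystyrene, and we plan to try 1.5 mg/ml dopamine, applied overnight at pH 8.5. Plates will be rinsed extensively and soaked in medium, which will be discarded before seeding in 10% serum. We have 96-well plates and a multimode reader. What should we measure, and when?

**Best answer**

People will warn you about leftover dopamine, but your rinsing and soaking address that. The harder issue is that you're picking a treatment known for helping one stage, attachment, to improve the outcome of another, multiplication. Attachment pays off once, whereas any cost to division compounds, so the winner can depend on when you look.

A same-day assay would mostly score how many cells landed, and could persuade you to adopt a plate that yields fewer at harvest.

On plastic that already works, a heavy coat of polydopamine alone can behave exactly that way. The signal runs above control for around 12 hours and below it over 24–72 hours. The cells remain normally active but divide more slowly. This unexplained effect needs contact with the coating, so showing that free polydopamine is harmless won't exclude it. Other labs report mixed results, which is why you should test your own cells:

- Seed coated and uncoated wells with at most about 4,000 cells each.
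- Run CCK-8 at 6, 24, 48 and 72 hours, subtracting matching cell-free blanks.
- Divide by the same-time uncoated signal, and look for the ratio falling through one.
- Measure DNA to obtain cell number and signal per cell, and confirm any slowdown with EdU.

Choose the surface by its 72-hour cell count.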